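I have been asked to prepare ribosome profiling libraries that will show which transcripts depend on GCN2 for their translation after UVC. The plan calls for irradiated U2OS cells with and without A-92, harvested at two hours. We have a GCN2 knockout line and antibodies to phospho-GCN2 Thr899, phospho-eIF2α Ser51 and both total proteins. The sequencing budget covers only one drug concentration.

Every library will inherit my choice of dose, so that comes first. I am tempted to add drug until Thr899 fades, but in irradiated U2OS cells that band largely survives about 5 µM, which already stops phospho-eIF2α from rising. Around 20 µM, the drug raises phospho-eIF2α unaided, and I could end up sequencing a stress response of my own making.

Labs don't all get the same result here, so I need a pilot on the profiling schedule. I'll run vehicle and doublings from 1.25 to 20 µM, with and without UVC, and probe with all four antibodies. The knockout will show how much of the rise belongs to GCN2. For each dose, I'll take the phospho/total eIF2α ratio, subtract the unirradiated vehicle value, and divide by the increase that UVC causes in vehicle.

If both phosphorylation signals drop together, I can choose by either. If Thr899 lingers, I'll make the first libraries at the lowest dose that removes the GCN2-dependent rise and leaves unirradiated cells at baseline.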